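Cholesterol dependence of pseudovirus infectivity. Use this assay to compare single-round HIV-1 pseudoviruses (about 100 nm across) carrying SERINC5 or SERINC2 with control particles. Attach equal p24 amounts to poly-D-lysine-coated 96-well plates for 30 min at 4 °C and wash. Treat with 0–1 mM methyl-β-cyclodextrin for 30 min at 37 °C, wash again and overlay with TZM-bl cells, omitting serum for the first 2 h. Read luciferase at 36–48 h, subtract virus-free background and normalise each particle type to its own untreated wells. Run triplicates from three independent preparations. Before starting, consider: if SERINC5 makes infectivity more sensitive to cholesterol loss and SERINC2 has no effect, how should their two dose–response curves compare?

Cyclodextrin extraction is most familiar from cells, where it relies on an accessible membrane and must compete with internal cholesterol stores. Virions have an accessible, cholesterol-rich envelope but no stores or synthesis, so they can respond at lower concentrations, making 0–1 mM a sensible range. Washing away the cyclodextrin protects the reporter cells, and withholding serum limits replenishment during early entry.

Attachment to poly-D-lysine could shield some membrane or alter its packing. However, a 100 nm particle touches the surface over a limited area, and cholesterol diffuses around it and crosses between leaflets far faster than the 30-minute treatment. Cholesterol in the contact patch therefore remains available for extraction. To create a false difference, attachment would have to affect SERINC5 particles substantially differently from otherwise similar particles on the same coating. That is unlikely, and any shared effect should move all the curves together.

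Normalisation also relies on each particle type having enough starting signal. SERINC5 lowers infectivity before treatment, so equal p24 will give less light, and its curve could reach background sooner. TZM-bl luciferase usually offers enough range to accommodate this. If untreated SERINC5 wells are roughly twentyfold or more above background, a further tenfold loss remains measurable, and any points at background can be treated as limits.

Under the stated hypothesis, both curves start at 100%, but the SERINC5 curve should fall at lower cyclodextrin concentrations, lying below the SERINC2 curve through the responsive range and giving a lower half-inhibitory concentration. The SERINC2 curve should overlap the control, which may itself decline because ordinary HIV-1 also needs cholesterol. The curves may converge at the top dose if all particles are inactivated. Since normalisation removes the baseline restriction, the leftward shift would indicate greater sensitivity to cholesterol extraction, and the assay is suitable as planned.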